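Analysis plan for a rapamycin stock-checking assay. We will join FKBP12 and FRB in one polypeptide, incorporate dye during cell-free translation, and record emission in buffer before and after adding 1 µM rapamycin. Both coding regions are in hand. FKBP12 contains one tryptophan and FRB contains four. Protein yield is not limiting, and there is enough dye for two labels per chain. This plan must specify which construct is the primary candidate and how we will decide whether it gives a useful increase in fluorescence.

The customary approach borrows double labelling from antibody sensors and takes either domain order, but it can create quenching that rapamycin never relieves. Our primary candidate will therefore carry one N-terminal ATTO520, then FRB, then FKBP12, placing the tryptophan-rich domain within reach of the dye. We will omit the linker dye despite ample yield, since it can weaken the response, possibly through persistent dye-to-dye quenching. The endpoint will be saturated fluorescence divided by ligand-free fluorescence, checked against a solvent control. We anticipate roughly 1.5-fold brightening at best.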